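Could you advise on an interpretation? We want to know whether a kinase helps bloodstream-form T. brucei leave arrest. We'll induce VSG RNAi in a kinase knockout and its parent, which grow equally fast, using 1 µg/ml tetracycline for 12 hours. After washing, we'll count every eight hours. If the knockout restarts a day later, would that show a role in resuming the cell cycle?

Your readout is the delay after removing a signal, and that includes both the time for the signal to disappear and the time to respond. With a heavy starting excess, the first part may become substantial, and it needn't be equal in the things being compared.

You would be adding around 500 times the amount that VSG arrest is known to need. If the knockout retains more tetracycline, or responds to smaller traces, its RNAi could last longer. You would then credit the kinase with restarting division when the difference lay in ending knockdown. I can't say that this will happen, but counts wouldn't tell you.

I would switch to doxycycline and find the lowest fully arresting dose for each line. Centre the series on 300 pg/ml, spanning 0.03 to 3 ng/ml in tetracycline-free serum, and require agreement with full induction in each repeat. Near 300 pg/ml, its potency doesn't prevent recovery after washing. Tetracycline takes about 2 ng/ml and is reportedly less repeatable, which would hamper your comparison. Then measure VSG mRNA alongside the counts, and look for a delay that remains even when the transcript returns equally quickly in both lines.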